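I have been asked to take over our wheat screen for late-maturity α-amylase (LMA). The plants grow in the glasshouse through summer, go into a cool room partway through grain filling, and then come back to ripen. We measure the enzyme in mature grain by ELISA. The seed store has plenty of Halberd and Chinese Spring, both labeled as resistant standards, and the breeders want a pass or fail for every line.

Those labels reflect unshocked behavior. Tall wheats with 7B (LMA-1) resistance can express LMA when chilled after warm growth, which would raise my cutoff and let susceptible lines through. I need replicated Hartog and Janz, which normally stay low after shock. Every run, I will confirm that they remain near their unshocked values while shocked susceptible controls read clearly higher. Their shocked mean plus three standard deviations of log optical density then becomes my provisional cutoff. Labs disagree about this effect, so I will also compare our tall standards with and without chilling.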